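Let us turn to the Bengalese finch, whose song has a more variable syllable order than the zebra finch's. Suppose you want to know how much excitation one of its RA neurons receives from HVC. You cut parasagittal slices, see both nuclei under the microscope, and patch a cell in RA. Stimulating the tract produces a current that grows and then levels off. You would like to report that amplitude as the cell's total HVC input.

What you have measured is the input that survived the blade. Two nuclei can be equally distant from the midline while their axons swing out of the plane between them. A plateau tells you only that you have run out of connected fibers.

For zebra finches, the remedy is an oblique cut. You split the brain at the midline, lay each medial face on an incline of about 26° with the dorsal edge lowest, and take 300 µm slices. Even in that species the angle rests on informal experience, and you cannot assume it transfers to another.

So find the plane for your own bird. In pilot animals, slice one hemisphere flat and its partner on an incline, exploring several angles. Keep the solutions and stimulation distance constant, and call a current maximal only when a threefold stronger shock adds nothing. Favor the plane with the largest maximal currents. If single-fiber currents stay similar, the gain reflects more surviving inputs. Use that plane thereafter, and report your total as a minimum.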